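Some HLA-A2-restricted TCRs against the HBV envelope epitope S172 fail to activate transduced CD8 or CD4 T cells on HBV-replicating HepG2.2.15 cells. Yet S172-specific T cells respond to HLA-A2-expressing HeLa transfected with the envelope gene S. At least one of these TCRs also directs killing of infected HLA-A2-expressing HepaRG and a HepG2 line that makes more envelope, although IFN-γ release on that line is sometimes weak. Rejecting a TCR because it misses one antigen-positive line can therefore discard a receptor with antiviral activity.

A positive control against another epitope does not protect you. CD8 cells with TCRs against the core epitope C18 kill HepG2.2.15, as do those with TCRs against S20, which comes from the same protein as S172. Allow for similar misses with other epitopes and lines.

The S172 miss may reflect low antigen combined with modest TCR avidity. This is unproven, and cell background may also contribute through antigen processing or HLA-A2 supply.

Before rejecting a TCR, test it on a second, unrelated target, such as S-transfected HLA-A2 HeLa for S172, alongside the same cells without antigen. A response there does not establish presentation by liver cells, so confirm finalists on infected cells. One workable recipe uses HLA-A2-transduced HepaRG, differentiated for four weeks with 1.8% DMSO and infected overnight at an MOI of 200 with 5% PEG. Ten days later, add T cells for 44 hours without hydrocortisone, then measure IFN-γ, ALT release, HBeAg and viral DNA per well. Which line best predicts recognition in patient liver is unproven.

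If a miss still leaves the decision open, transfect the failing line with strongly expressed, full-length antigen carrying the matching epitope, alongside empty vector. Confirm expression and read both killing and IFN-γ. If extra antigen restores the response, keep the TCR and note that it may need high antigen levels. If it does not, treat that target as uninformative unless another TCR against the same epitope responds to it without added peptide.

One workable way to rank TCRs against the same epitope is by function, rather than multimer staining, in transduced CD4 cells. Test CD8 cells too, because some C18 and S20 TCRs recognize HepG2.2.15 only in that subset.

For a new screen, the first thing to try is a panel that differs in both antigen level and cell background from the start, including a high-antigen line. Advance a TCR that specifically recognizes processed antigen on any target. Drop one for nonrecognition only when it fails throughout, including on a target known to present its epitope.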